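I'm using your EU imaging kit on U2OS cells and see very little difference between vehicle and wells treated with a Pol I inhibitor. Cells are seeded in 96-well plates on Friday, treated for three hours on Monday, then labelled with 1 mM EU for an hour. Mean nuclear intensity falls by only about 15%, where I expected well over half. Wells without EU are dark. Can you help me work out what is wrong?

Most likely, whole-nucleus intensity is diluting the effect, because Pol II keeps labelling the nucleoplasm. Check your existing images for bright nucleoli that fade with treatment. If they do, measure nucleolar minus nucleoplasmic intensity, and shorten the pulse to 20 to 30 minutes.

If vehicle nucleoli are faint, the cells have probably become confluent over the weekend, lowering rRNA synthesis. Seed 5,000 to 8,000 per well the day before, aiming for 50 to 70% confluence.

If treated nucleoli stay bright, make fresh inhibitor and keep it present during labelling, since transcription can recover after washout. Replace Friday's medium before dosing too, as glutamine depletion may blunt the inhibitor's effect.

On the next plate, include 50 ng/mL actinomycin D for three hours, which should abolish nucleolar labelling. If only that works, titrate your inhibitor and confirm by 47S pre-rRNA qPCR.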